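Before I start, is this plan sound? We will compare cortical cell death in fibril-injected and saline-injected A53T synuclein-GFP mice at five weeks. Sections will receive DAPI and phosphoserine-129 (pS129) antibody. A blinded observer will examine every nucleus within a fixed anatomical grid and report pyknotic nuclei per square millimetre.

Measuring harm in marker-stained tissue calls for one question: could damaged cells lose their place in the count? Neutrophils do when isolation releases the enzyme that an analyser uses to recognise them. In your mice, some inclusions lack pS129 and often accompany pyknosis, for unknown reasons. People scoring death among inclusion-bearing cells must therefore select by GFP shape, and distinguish long-lived astrocytes.

But the bias requires the marker to decide who is counted. Your grid chooses the fields, and every nucleus qualifies, whatever its pS129 status.

Go ahead as written. Keep the grid and pyknosis criteria identical between groups, calculate one density per mouse, and compare the fibril and saline animals.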